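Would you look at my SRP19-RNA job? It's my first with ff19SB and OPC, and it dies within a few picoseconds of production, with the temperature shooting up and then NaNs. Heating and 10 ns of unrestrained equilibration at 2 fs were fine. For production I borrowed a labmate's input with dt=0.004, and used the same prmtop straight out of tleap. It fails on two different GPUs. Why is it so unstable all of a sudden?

Your prmtop almost certainly lacks hydrogen mass repartitioning. A 4 fs step needs hydrogens of about 3 Da, and tleap leaves them at 1.008, which you can confirm in the prmtop's MASS section.

- Load the prmtop in ParmEd, run HMassRepartition, and save a new copy with outparm. Leave the rigid water alone, as the default does.
- Keep ntc=2 and ntf=2, since you still need SHAKE.
- Start from your equilibrated coordinates with fresh velocities (irest=0, ntx=1, tempi at your target), run about 1 ns at 2 fs, then switch to 4 fs.

If it still fails, run the borrowed input at dt=0.002. A crash there points to another setting, so compare it with your equilibration input. Staying at 2 fs is also fine, at roughly half the speed.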